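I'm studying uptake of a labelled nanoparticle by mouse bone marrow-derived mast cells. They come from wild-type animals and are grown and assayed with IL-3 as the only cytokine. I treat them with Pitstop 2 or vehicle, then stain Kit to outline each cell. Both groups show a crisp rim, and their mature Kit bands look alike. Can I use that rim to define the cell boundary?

Yes, you can. Kit becomes a concern when it is constitutively active and continually internalised, because blocking clathrin can then redirect it into a degradative route that filipin is needed to close. Your receptor is wild type and has no stem cell factor to activate it, so it already rests at the surface.

Keep your treatment as it is, draw boundaries with identical settings in both groups, and count the particles inside. Reports on Kit trafficking under these inhibitors vary, so glance over the outlines in each new batch as part of routine quality control.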